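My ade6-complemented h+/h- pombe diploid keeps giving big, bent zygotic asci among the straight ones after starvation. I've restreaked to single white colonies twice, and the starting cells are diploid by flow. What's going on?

Most likely your diploids are mating with each other. Selecting for ade6 complementation keeps cells diploid but doesn't stabilise mat1, so some express only one mating type, probably through residual switching or mitotic recombination at mat. These remain white and diploid by flow but form big tetraploid zygotes. They keep arising, so restreaking may never eliminate them.

The lasting fix is to remake the diploid from mat1-P and mat1-M parents that both carry the nonswitching H1Δ17 deletion. Link a different marker to each allele, such as natMX and hphMX, and select on both antibiotics to retain both mating types.

To manage with your current strain:

1. Replica plate single colonies onto malt extract and stain with iodine after three days at 25°C. Keep uniformly dark ones with straight asci, recovering them from the master plate.
2. Freeze these immediately and start each experiment from the stock, keeping precultures short and in log phase.
3. Starve at lower density with good shaking to discourage mating.

If bent asci stay common, check that neither parent is h90. A few percent won't matter for routine sporulation, but dissect only straight asci. For DNA profiles I'd rebuild, since cells expressing one mating type can mimic a replication block and zygotes inflate the higher peaks.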